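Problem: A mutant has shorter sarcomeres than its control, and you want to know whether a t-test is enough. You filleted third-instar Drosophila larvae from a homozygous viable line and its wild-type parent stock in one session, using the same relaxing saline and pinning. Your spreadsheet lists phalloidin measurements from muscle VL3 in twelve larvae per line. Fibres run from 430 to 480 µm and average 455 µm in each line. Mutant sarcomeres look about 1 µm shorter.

The two lines have the same range and mean of fibre length, so go ahead with the t-test. Average the fibres within each larva, run Welch's test on the twelve values per line, and report the difference with its confidence interval.

A plain comparison misleads when one genotype is smaller, because sarcomeres lengthen with body size even within the third instar. You would then compare one muscle within a shared fibre-length window, such as 400–500 µm. The bias is roughly the slope of sarcomere length on fibre length times the gap in mean fibre length. Your gap is zero, so nothing needs excluding or adjusting. Your wild-type control also lacks Tubby, a marker that shortens sarcomeres. Labs differ on the size relationship, and a quick plot of your two columns will let you check it over this narrow range.

A significant result supports a difference between the lines. Before claiming that the protein sets length directly, measure crawling, since muscles that contract less can develop longer sarcomeres.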